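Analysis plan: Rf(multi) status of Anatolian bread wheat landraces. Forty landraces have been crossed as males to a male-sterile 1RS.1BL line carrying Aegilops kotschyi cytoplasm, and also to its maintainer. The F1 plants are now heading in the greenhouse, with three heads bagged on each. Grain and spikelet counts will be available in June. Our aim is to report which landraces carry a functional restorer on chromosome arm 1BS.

Landraces whose F1 sets seed normally in kotschyi cytoplasm will be recorded as restoring. Those giving little or no seed will be recorded as unresolved, and no allele will be called weak or absent at this stage. A nearly sterile F1 can yield normally restored backcross progeny with no change in 1BS dosage. Fertility in the corresponding maintainer cross will not alter this rule, since it shows that the cytoplasm is involved but cannot trace the failure to 1BS.

Unresolved entries will proceed as follows.

1. The F1 will serve as female in a backcross to the 1RS.1BL maintainer. All BC1 plants will thus retain kotschyi cytoplasm, and any intact 1BS will come from the landrace.
2. Seedlings will be typed with 1BS and 1RS markers, and those with both arms retained. Egg transmission is normal, so we will sow twice the number required.
3. A known single-dose restorer, the sterile tester and wheat-cytoplasm controls will share their benches.
4. Heads will be bagged before flowering. Each plant's score will be its seed count divided by its spikelet count on those heads.
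5. Scores will be compared with the single-dose control, expected near 2 seeds per spikelet, or two thirds of full fertility. Comparable families will be classed as restoring, whatever their F1 score. We expect this to be the commonest outcome.
6. Families remaining sterile will be classed as nonrestoring only after further backcrosses and a second tester agree.

F2 ratios will not be used. Pollen without the restorer competes poorly in this cytoplasm, so the expected sterile quarter can almost vanish.

The evidence for recovery is limited and its cause is unknown. We will therefore report F1 and BC1 scores side by side without presuming that every landrace restores. Any proposed hybrid combination will be tested directly.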